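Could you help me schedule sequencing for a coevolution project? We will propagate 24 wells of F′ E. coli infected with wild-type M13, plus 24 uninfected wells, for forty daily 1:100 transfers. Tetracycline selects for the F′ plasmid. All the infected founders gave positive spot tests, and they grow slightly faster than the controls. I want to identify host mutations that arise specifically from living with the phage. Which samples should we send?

Send samples with a documented history of infection. Under your current routine, most infected lines could stop yielding phage partway through, and you would attribute their mutations to a partner they no longer had. Unmarked M13 appears to be inherited imperfectly, and neither tetracycline nor an early growth advantage secures it.

1. Grow uninfected ancestor overnight from frozen stock for every transfer, using the same medium.
2. Give each new well 196 µl of medium, 2 µl of the previous culture, and 2 µl of ancestor diluted 1:100. At similar overnight densities, this supplies about 1% fresh hosts for the phage to infect.
3. Supplement the controls equally so that gene flow is matched.
4. Every fifth transfer, freeze all populations and spot their filtrates on an ancestral lawn. Follow negatives with phage PCR. Growth curves cannot substitute, because rapid growth can outlast infection.
5. Sequence the ancestor, the endpoints of consistently positive lines, and the clean controls. Analyze lines that stopped producing phage separately.

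Your candidates are genes mutated repeatedly in the positive lines but rarely in controls.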